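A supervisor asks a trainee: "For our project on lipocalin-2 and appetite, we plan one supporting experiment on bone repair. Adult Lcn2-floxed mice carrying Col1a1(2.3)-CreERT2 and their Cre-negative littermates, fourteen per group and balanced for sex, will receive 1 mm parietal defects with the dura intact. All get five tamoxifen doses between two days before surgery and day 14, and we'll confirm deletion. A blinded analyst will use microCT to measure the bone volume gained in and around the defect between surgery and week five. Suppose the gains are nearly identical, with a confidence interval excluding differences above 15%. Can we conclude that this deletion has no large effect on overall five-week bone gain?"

The conclusion requires that the deletion occurred, that the groups are otherwise comparable, and that the measurement could have revealed a large difference. Deletion will be confirmed. Tamoxifen affects bone, but both groups receive it, and littermate controls, sex balance and blinding address the other obvious biases. An effect of CreERT2 itself would have to oppose and closely match a large deletion effect to produce this result, and nothing suggests such a coincidence. Concern about sample size is answered by the confidence interval.

The most vulnerable step is the sensitivity of the endpoint. A 1 mm defect with intact dura can heal substantially on its own. If controls filled it by week three and mutants by week five, a measurement confined to the hole would reach the same ceiling in both and could miss a large difference in bone laid down on the adjacent surfaces. Here, however, the measurement includes bone in and around the defect and is taken relative to surgery, so that additional bone is counted and the size of the hole does not cap it. An early delay followed by catch-up remains possible, but it would not contradict a claim about net gain at five weeks.

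Lipocalin-2 could also reach the wound from neutrophils, the circulation, or osteoblasts arising from unrecombined progenitors after the last dose. That would undermine a claim that the protein is unnecessary for repair. The proposed claim concerns only this deletion, whose effect properly includes any compensation from other sources, and dosing through day 14 covers the early recruitment of osteoblasts. Likewise, any influence through altered appetite is part of the deletion's total effect.

None of these possibilities threatens the statement as worded, and the experiment can go ahead as planned. Given the supposed result, it is sound to conclude that this deletion has no large effect on overall five-week bone gain in this model, with differences above 15% unlikely.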